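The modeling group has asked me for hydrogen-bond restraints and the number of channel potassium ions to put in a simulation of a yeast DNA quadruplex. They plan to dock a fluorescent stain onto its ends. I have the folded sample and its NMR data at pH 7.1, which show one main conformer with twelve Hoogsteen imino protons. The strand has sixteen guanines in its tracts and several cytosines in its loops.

A quick answer of three quartets and two ions between them could omit a layer and give them the wrong docking surface. If loop cytosines pair over an end quartet, protonation exchange could be hiding its four iminos at this pH. I cannot count on cooling to freeze that out.

Before writing restraints, I will titrate the existing sample, without reannealing, and record at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. I expect the fullest intensity below 6, while solvent exchange makes the alkaline end less trustworthy. At the fullest point, I will take the main conformer's total Hoogsteen imino area and divide by four times its average resolved one-proton area. Cyclic H1–H8 NOEs will then identify the guanines to restrain.

The precedent is slim, so three may still be right. If I find four, I will carry that back to pH 7.1 only if the aromatic fingerprint and conformer ratios persist throughout. In that case, the modelers get four restrained quartets with three potassium ions between them.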